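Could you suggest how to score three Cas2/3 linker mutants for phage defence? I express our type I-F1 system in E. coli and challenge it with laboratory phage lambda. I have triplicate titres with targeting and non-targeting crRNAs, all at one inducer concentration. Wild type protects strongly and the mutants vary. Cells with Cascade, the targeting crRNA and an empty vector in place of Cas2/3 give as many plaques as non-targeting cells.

Use the titres you have. Plaques conceal Cas2/3 defects when Cascade blocks the phage unaided, as can happen with M13. Your empty-vector cells are fully susceptible, so protection in your experiment requires Cas2/3 and does test its function.

For each replicate, calculate efficiency of plating as the targeting titre divided by the matching non-targeting titre. Plot the logarithms with their means and spread. Mutants near wild type retain defence, those with an efficiency near one have lost detectable defence, and those reproducibly in between are partly impaired.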